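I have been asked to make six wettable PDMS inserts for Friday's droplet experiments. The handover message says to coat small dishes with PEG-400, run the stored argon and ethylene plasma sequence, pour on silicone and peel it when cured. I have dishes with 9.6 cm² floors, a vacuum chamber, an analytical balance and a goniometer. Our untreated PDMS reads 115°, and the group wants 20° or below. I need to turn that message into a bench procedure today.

The word I need to pin down is "coat". I would naturally pipette 100 μL, but that is already about 100 μm deep here. Past roughly 50 μm, the plasma skin is unlikely to close and survive the pour, so I would peel off ordinary hydrophobic silicone. I want 20–30 μm, shallow enough that the wrinkles can presumably sit on the bottom.

At 2.2–3.4 mg/cm², my target is just 21–33 mg per dish. I will get there by adding too much and letting it run off. First I will activate the dishes with Ar/O2 and note their empty weights. Each then gets about 1 g of PEG and an hour under vacuum, facing down at about 35°, before going back on the balance.

I cannot assume that an hour suits these dishes, and wet walls will inflate my estimate, so I will take one through the whole process first. If its skin is clear or cloudy only in places, I will extend the draining. If it is uniformly matte and the rinsed insert wets everywhere, I will make the rest.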